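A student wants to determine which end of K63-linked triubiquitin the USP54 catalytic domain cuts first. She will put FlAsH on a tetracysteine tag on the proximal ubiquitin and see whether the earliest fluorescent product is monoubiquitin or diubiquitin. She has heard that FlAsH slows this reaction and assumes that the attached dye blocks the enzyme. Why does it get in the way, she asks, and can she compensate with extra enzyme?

1. Does the attached dye block the enzyme?

It might. Labeling does impair cleavage, and the tag by itself does not account for the loss. However, leftover free FlAsH could produce the same slowdown, so her explanation is only a hypothesis.

2. Would extra enzyme reveal the true order of cuts?

She cannot count on it. The first product reflects competition between two bonds. If labeling slows one more than the other, the apparent preference shifts, and extra enzyme just speeds up the distorted reaction.

3. What should she do first?

She should run parallel Coomassie time courses of FlAsH, tag-only and native chains in a common buffer, at 3 µM chain and 300 nM enzyme. If FlAsH chains trail, she should attach TAMRA–maleimide to a lone C-terminal cysteine on the proximal ubiquitin, remove excess dye, and repeat the check. Early fluorescent diubiquitin then indicates a distal cut, while fluorescent monoubiquitin appearing first indicates a proximal cut. She should assign the order using labeled chains that are consumed about as fast as native ones.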